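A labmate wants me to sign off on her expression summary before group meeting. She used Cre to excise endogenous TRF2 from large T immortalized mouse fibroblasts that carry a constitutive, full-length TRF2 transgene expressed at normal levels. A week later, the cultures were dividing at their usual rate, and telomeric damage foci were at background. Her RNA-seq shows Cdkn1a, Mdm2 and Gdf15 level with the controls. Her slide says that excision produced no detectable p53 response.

The full-length transgene is what catches my eye. These cells lost their endogenous alleles but kept a normal supply of TRF2, so their chromosome ends should remain protected. The background level of foci and the steady growth agree with that.

I would have paused over flat targets if the cells had actually spent a week without TRF2. Damage that strong and persistent can induce p53 targets and halt proliferation even with large T present, because large T only inhibits the protein. In that case I would have expected Cdkn1a to climb, and I would have looked for poor deletion or overgrowth by escapers before accepting that nothing happened.

Here there is no sustained damage signal for large T to contend with, and unchanged targets are what I would predict. I will do my ordinary review of sample labels, replicate agreement and the intervals around her fold changes. If those are sound, the slide can stand as written, and I have no extra experiments to request.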